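Choosing a lysis method for Staphylococcus aureus proteomics

In bottom-up proteomics of plate-grown *S. aureus* DSM 20231, lysis in neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C gives about a third as many peptide identifications as bead-beating in SDS, urea or deoxycholate. TFA leaves no detectable colonies, and protein readings look broadly normal, although Bradford readings for TFA and BCA readings for other lysates need not be equivalent. Neither killing nor yield demonstrates good coverage.

The cause is unknown. Wall disruption may be incomplete, or the loss may arise later, during digestion or measurement. Adding beads to TFA therefore might not help, so switch the whole workflow.

Wash cells equivalent to 2 mL at OD600 = 1 in PBS. Suspend them in 500 µL of 2% SDS and heat for 10 minutes at 95 °C, or use buffered 8 M urea without heating. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, with 90-second rests. Centrifuge for 5 minutes at 10,000 × g and keep the supernatant.

Digest on magnetic SP3 beads, which generally leaves fewer missed cleavages than digesting bead-beaten lysates in gel or in solution. Bind 20 µg of protein to 150 µg of beads in 70% ethanol, then wash three times with 80% ethanol and once with acetonitrile. Incubate for an hour at 37 °C in 100 µL of 100 mM HEPES (pH 8.5), 10 mM TCEP and 50 mM chloroacetamide. Digest overnight at 37 °C with 1:50 trypsin, acidify and desalt on C18.

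TFA remains a good choice for *Escherichia coli*, *Pseudomonas aeruginosa*, *Bacillus cereus*, *Bacillus subtilis* and *Anoxybacillus flavithermus*. Treat the same amount of cells with 50 µL for 5 minutes at 55 °C, then neutralise with 450 µL of 2 M Tris base. Avoid harsher treatment, since more than 2 minutes at 85 °C substantially reduces tryptic peptide identifications, indicating hydrolysis. With either method, confirm inactivation by plating. Spore-formers such as *B. subtilis* and *A. flavithermus* can survive bead-beating.

Whether the deficit extends to other *S. aureus* strains, broth cultures or further species is not established.

Before adopting TFA for these, split one culture between TFA and bead-beating in urea, ideally in triplicate. Run equal peptide loads with identical acquisition and match-between-runs off. Keep TFA if peptide identifications are comparable, and use bead-beating if TFA gives clearly fewer. If you cannot compare them, use bead-beating.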